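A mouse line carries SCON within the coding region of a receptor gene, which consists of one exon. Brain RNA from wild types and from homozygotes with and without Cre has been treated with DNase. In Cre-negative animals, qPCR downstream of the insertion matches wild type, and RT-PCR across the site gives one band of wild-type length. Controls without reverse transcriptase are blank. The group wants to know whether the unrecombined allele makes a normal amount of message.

Start from what the primers count. A downstream signal is the sum of correctly spliced RNA and any defective RNA containing the same amplicon.

When a cassette splits an internal exon, its donor can join the next native exon and remove the host exon's downstream portion. At affected loci, this involves some transcripts before Cre and practically all afterwards. Its frequency across genes is unknown, which is why such designs need a frameshifting site and an assay for that portion's junction with the next exon.

That route requires a downstream acceptor. This receptor gene has one exon, so the route is not expected, and there is no such junction to measure. The ordinary analysis applies.

First, establish that the signal comes from RNA. Genomic DNA would give the same qPCR product, but the DNase treatment and blank controls address that.

Second, account for unspliced cassette. If the wild-type RT-PCR product has length L, correct splicing gives L and retention before Cre gives L + 189. Only L is seen, so the qPCR can reasonably be read as spliced message. Artificial introns have performed unevenly across labs, so sequence that band as a routine check of the join.

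Third, convert cycles to abundance. With product approximately doubling each cycle, starting quantity is proportional to 2^(−Ct). Normalizing for input gives ΔCt = Ct(receptor) − Ct(reference). Comparing genotypes gives ΔΔCt = ΔCt(sample) − mean ΔCt(wild type). Expression is therefore 100 × 2^(−ΔΔCt) percent of wild type.

Fourth, calculate this for each animal and report the spread. A ΔΔCt near zero means about 100%, so the group can conclude that the unrecombined allele makes a normal amount of message, within the assay's precision.

Finally, validate the knockout as usual. After Cre, look for L + 55, representing the retained remnant with its stop codons, and confirm protein loss where possible.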